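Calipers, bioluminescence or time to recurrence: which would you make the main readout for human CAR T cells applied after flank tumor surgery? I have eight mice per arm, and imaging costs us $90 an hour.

I'd use early bioluminescence, because it measures residual disease before anything is palpable, and repeated measurements make better use of eight mice. After near-total resection, locally applied T cells without a CAR, especially unexpanded ones, can clear most tumors within weeks, hiding the faster CAR effect.

- Image after resection for a baseline, ideally before treatment, every two days through day 8, then weekly until week four to six, about 12 minutes after 150 mg/kg luciferin. Two arms should take about an hour per session, or $720 to $900 overall.
- Compare log flux trajectories through day 8 against same-donor mock T cells, adjusting for baseline. Timing may differ in your model, so pilot your donor before fixing that window.
- Keep time to recurrence secondary, defined beforehand, such as 50 cubic millimeters on two consecutive checks. Make it primary only if the reporter is unreliable and nearly all mock controls recur.
- Use calipers twice weekly for that and for humane limits, remembering that scars and seromas confuse early readings.

Close with sutures if you can, since clips block light from the tumor bed.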